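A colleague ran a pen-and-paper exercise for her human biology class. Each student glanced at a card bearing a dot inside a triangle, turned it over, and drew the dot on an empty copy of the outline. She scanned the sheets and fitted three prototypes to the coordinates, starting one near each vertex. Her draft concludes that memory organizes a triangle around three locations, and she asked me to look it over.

The draft should say that three was imposed and may be too low. On paper, as on screen, placing prototypes at vertices leaves their number untested.

To measure it, copy each drawn dot onto a clean card for another student. Run about 500 such chains from random starts for roughly 20 handoffs, until the pattern holds steady. Map the final dots with Gaussian kernels 0.025 of image size wide, anticipating uneven concentrations along edges as well as at vertices. Keep peaks that withstand halving the chains and varying the kernel. Time the glance, too, because any count depends on exposure and smoothing.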